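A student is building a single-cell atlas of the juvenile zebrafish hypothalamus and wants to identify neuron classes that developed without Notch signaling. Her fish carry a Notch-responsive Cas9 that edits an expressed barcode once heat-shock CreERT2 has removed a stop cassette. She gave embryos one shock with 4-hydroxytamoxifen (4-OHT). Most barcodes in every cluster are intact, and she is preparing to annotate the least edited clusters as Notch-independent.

**Do intact barcodes justify her annotation?**

They do not, because many cells probably never unlocked Cas9 during the short burst of CreERT2. One shock leaves around four in five barcodes intact, and three well-separated shocks change little. Even with good induction, edits report only activity within the recording window.

**How should she treat the next clutch?**

She should warm 8-hour embryos to 37°C for 35 minutes and leave them overnight in 10 µM 4-OHT. From 24 hours, each sits in a PCR tube with 100 µl of that solution for 16 thermocycler pulses of 25 minutes at 37°C, each followed by 45 minutes at 28.5°C. The lid stays unheated, and she changes the drug after the fourth cycle. At around 48 hours, she gives a final four-hour drug bath and washes. Roughly four in five barcodes may then be edited, with survival apparently unaffected.

**What must she verify before annotating?**

The supporting evidence is limited, so she should compare sequencing and six-day survival with once-shocked siblings. Inhibiting Notch throughout induction tests specificity. Because deletions get bigger, she should retain short amplicons and count those that cannot be mapped.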